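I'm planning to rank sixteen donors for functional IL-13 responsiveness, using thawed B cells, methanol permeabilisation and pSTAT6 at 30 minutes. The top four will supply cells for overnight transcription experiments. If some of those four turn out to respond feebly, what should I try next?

Notice that your screen ends long before the outcome you need. A process can start well and stall later, and such a screen counts it a success. Ethidium uptake misleads in a related way: it is taken as proof of a large membrane pore, even in cells that cannot admit a bigger dye.

Your pSTAT6 could likewise promote donors who fail the harder task of transcription. Some people express more of a truncated IL-13Rα1 that supports phosphorylation while suppressing gene induction, so refining the stain is unlikely to help.

Rerank all sixteen on CD23 induction. Culture their B cells for 24 hours with and without 20 ng/mL IL-13, then subtract the untreated percentage of CD23-positive live B cells from the treated percentage. Keep pSTAT6 for interpretation, since failure of both readouts could simply mean poor cells.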